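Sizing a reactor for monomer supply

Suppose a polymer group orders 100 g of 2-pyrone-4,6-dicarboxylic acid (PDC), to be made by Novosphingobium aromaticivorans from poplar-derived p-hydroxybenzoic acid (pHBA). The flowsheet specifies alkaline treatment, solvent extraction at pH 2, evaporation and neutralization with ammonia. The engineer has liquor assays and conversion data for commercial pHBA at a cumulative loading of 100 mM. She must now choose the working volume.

Volume depends on how much feed the cells tolerate, which pure-substrate data can greatly overstate. The proposed extract apparently carries other acids, raising R, the moles of ammonium per mole of pHBA, to as much as about four.

Measure R on a small neutralized batch. Then estimate the maximum loading as 100 mM / (R + a), where 100 mM is the approximate ammonium ceiling and a is the net ammonium added per pHBA by pH control. Use 0.6 until you have measured it.

The order is 543 mmol. Even at complete conversion, R = 4 permits only about 22 mM and requires 25 L. An R near one accommodates 45 mM and requires about 12 L, before purification losses.

Revise the flowsheet accordingly. Extract with ethyl acetate at pH 5.5, return the pHBA to plain water through repeated back-extractions, concentrate, and only then neutralize. Dose gradually to hold reactor pHBA below 20 mM. These limits rest on little evidence, and biomass feeds above about 50 mM are unproven, so confirm recovery and yield at bench scale.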